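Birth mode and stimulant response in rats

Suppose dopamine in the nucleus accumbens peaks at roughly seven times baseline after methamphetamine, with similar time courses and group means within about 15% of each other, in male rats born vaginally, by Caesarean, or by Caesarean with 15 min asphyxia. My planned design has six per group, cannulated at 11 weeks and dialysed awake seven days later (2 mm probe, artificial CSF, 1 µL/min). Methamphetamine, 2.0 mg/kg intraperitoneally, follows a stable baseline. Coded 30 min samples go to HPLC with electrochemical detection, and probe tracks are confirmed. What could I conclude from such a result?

Let's imagine that we report similar responses and turn out to be wrong, despite stable baselines, coded samples and good probe tracks. Working backwards, what could have hidden a difference?

The last step is dividing by each rat's baseline. That usefully cancels much of the variation in probe recovery, but a group with both basal and stimulated dopamine doubled would give the same sevenfold curve. This needs the two to shift almost in proportion, which is possible but not the simplest explanation for three matching curves. We already have the raw dialysate concentrations, so we can compare those too.

Before that comes collection. Thirty-minute samples could blur a brief difference in onset, but the methamphetamine response lasts a couple of hours or so. A substantial change in overall size or duration would still show, and 2.0 mg/kg leaves room for an increase, since higher doses raise dopamine considerably further.

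Further back is the injection, and we have no saline group to isolate it. Handling and a needle can raise accumbens dopamine, but roughly by a few tens of percent, and briefly. Our rise is about 600%. To conceal even a one-third difference in that response, handling would have to contribute about 200% of baseline more in one group than another, in just the compensating direction. That is very unlikely.

So we can take the result at face value. Methamphetamine strongly raises accumbens dopamine in all three groups, with no evidence that Caesarean birth or added asphyxia greatly changes the relative response in adult males at this dose. With six per group, means within 15% do not establish equivalence within 15%. If variation between rats is roughly 30%, the confidence interval on a difference is about 35 to 40% either way. A doubling would be hard to miss, while modest effects remain possible.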